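Can a reagent pass its routine check and still mislead you?

Plasmid DNA carrying no therapeutic gene can test negative for endotoxin and yet restrain mouse tumours on repeated injection. The sequence tends to get the blame, but washing with detergent removes most of the activity, which probably belongs to an undetected bacterial impurity.

Arteries from rats euthanised with one brand of pentobarbital pass the standard viability test, yet their lining hardly responds to flow. An equal dose of another brand leaves the response intact, possibly because the formulations contain different additives.

Each check misses a property of the particular product, which is then mistaken for biology.

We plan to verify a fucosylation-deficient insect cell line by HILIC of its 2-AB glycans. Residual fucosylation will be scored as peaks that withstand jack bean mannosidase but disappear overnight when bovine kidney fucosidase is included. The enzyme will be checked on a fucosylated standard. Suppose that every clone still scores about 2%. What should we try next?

Our check has a similar gap, since it shows that the vial removes fucose without showing what else it removes. Anything that takes off terminal GlcNAc opens an arm to mannosidase. We would blame the cells, as others blame the sequence or the artery, and might discard good clones.

Kidney fucosidase can hold up to about 0.2% β-N-acetylglucosaminidase, apparently sufficient to eliminate minor fucose-free peaks in this digest. Unlike the plasmid's impurity, this suspect has a name and can be tested directly.

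1. Digest a fresh aliquot with glucosaminidase alone, and see whether the scored peaks shift.
2. Incubate the fucosidase lot with a non-fucosylated, GlcNAc-terminated standard, matching substrate amount, dose and time. If GlcNAc is lost, repeat with recombinant fucosidase.
3. Obtain the peaks' masses, and count them against a clone only if they include fucose (146.06 Da).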